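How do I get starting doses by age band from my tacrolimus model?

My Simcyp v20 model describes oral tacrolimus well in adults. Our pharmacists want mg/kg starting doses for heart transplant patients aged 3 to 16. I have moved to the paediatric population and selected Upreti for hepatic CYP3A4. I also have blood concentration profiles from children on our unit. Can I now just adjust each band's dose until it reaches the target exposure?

Set intestinal CYP3A4 ontogeny explicitly, and test it separately, before calculating any doses. In v20, Upreti comes with no gut ontogeny, whereas Salem comes with a maturing gut curve, so your selection affected two organs. Only about a fifth of absorbed tacrolimus escapes gut metabolism, making AUC almost inversely proportional to gut activity. Default Upreti may overpredict AUC roughly twofold, which would halve your proposed doses.

Run each liver function with three gut curves: maturing, flat and Upreti. For the last, copy the hepatic Upreti parameters into the intestinal settings. Hold CYP3A5 ontogeny fixed, and export both organs' enzyme abundances to confirm the changes.

For AUC, Cmax and trough, calculate FE = predicted/observed. Choose a combination whose FE barely trends with age and whose absolute average fold error, 10^mean(|log10 FE|), is low. Up to 2 is acceptable, and up to 1.25 is good.

Upreti in both organs is promising, but support is thin and results differ between labs. Check it against your children's troughs especially, because underpredicting those would push your doses too high.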